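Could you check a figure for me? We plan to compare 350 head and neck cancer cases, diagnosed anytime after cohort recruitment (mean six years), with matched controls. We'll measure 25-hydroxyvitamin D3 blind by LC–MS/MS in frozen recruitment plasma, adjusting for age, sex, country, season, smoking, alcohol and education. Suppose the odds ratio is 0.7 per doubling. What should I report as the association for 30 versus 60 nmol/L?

Going from 60 to 30 nmol/L is exactly one halving, so I need the reciprocal of the odds ratio per doubling. Before settling on that, I want to check that the measurement and the timing support it.

The assay was developed for human serum and plasma. It relies on the analyte surviving storage and being released from its binding protein during extraction, with a labelled internal standard correcting for recovery and ion suppression. Does archived plasma have those properties? It should, since 25-hydroxyvitamin D3 is very stable when frozen, and both concentrations are comfortably measurable. Even a uniform proportional loss would leave the odds ratio per doubling unchanged.

I also wonder whether undiagnosed tumours could have lowered vitamin D at recruitment, through poorer eating or less time outdoors. With diagnosis averaging six years later, that should mainly affect the minority diagnosed in the first year or two. If they were roughly a fifth of cases, they would need about five times the overall case–control deficit to explain it alone. That seems unlikely for people mostly well enough to join a cohort, and excluding the first two years would check it.

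Finally, I am assuming that the log odds change linearly with log concentration. Both values lie within the usual population range, so I am not extrapolating, and only marked curvature would make the fitted contrast misleading.

I would therefore report an adjusted odds ratio of 1/0.7, or about 1.43, for 30 versus 60 nmol/L. That means about 43% higher odds of head and neck cancer at the lower concentration, rather than 30%. For the confidence interval, take the reciprocals of the per-doubling limits and swap their order, and describe the result as an association with prediagnostic 25-hydroxyvitamin D3.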